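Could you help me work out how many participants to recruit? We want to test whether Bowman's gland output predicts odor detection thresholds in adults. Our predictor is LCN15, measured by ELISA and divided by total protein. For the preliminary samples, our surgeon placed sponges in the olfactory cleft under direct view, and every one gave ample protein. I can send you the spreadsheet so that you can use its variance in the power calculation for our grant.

Recollect your preliminary samples by head-down lavage before calculating anything. Despite accurate placement and ample protein, cleft sponges probably absorb mostly respiratory mucus, so your variance may reflect that admixture. Expect lavage to give roughly tenfold more LCN15 per unit protein.

With participants kneeling, forehead on the floor, instill 1 mL of 37°C saline into one nostril. After one minute, have them stand, collect the outflow and snap-freeze it. Supporting evidence is limited, so confirm that LCN15 per unit protein far exceeds that from a ten-minute nostril sponge. Then base recruitment on the lavage variance, allowing for age.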